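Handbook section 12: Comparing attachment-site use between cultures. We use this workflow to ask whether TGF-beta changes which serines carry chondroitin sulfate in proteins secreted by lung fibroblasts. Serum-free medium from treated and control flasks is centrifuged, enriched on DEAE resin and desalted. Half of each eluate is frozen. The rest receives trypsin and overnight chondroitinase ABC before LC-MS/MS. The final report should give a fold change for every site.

The natural first move is to compare hexasaccharide glycopeptide areas. However, DEAE also collects nucleic acids, which inhibit chondroitinase and can leave mostly octasaccharides. A flask that released more DNA could then appear to have lost sites.

1. Incubate the frozen halves with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, 2 mM MgCl2 and 1 mM CaCl2. This matters most, because it destroys the inhibitor.
2. Heat-inactivate and ultrafilter to remove the fragments, then proceed with trypsin and chondroitinase.
3. Search all runs for serine additions of 993.2809 + 379.1115n + 79.9568s Da, with zero to four extra disaccharides (n) and variable sulfates (s), because unlisted masses are missed without warning.
4. Compare remnant sizes with and without nuclease, pooling charge states, adducts and sulfate losses. Evidence for the effect is limited, and its size in tryptic samples needs checking.
5. Calculate fold changes from the nuclease-treated runs once hexasaccharides dominate in both conditions, so that unequal digestion is not reported as regulation.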